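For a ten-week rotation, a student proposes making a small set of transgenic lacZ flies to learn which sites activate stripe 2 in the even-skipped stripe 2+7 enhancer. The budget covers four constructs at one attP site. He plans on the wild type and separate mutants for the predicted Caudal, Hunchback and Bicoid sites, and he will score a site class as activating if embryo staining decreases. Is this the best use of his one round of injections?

Staining falls when a mutation removes activation, but also when it frees a repressor. Here, sequences at the Caudal sites restrain Hunchback, so mutating them eliminates stripe 2. Mutating Hunchback sites only weakens it a little, and mutating both restores it. His scoring would miss the repression.

He should compare the wild type, those two singles and their double. Restoration in the double, with no rise in the Hunchback single, identifies blocked repression, so both lines are essential. Postpone Bicoid and spend that injection on the double mutant.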